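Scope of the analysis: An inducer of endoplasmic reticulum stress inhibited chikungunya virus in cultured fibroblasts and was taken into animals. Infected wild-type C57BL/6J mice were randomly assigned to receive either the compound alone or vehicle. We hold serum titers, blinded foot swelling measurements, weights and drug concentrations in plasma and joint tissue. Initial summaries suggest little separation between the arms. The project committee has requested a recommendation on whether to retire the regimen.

A quick verdict based on a nonsignificant p-value could confuse an imprecise estimate, or too little drug in the tissue, with a lack of efficacy. The steps below address both possibilities.

A further concern applies when a host-targeted compound is tested in mice without interferon receptors. The compound may depend on the missing pathway, and primary cells from deficient and normal animals should then be compared before judging it. Here the animals were wild-type and received nothing to block interferon signaling. That source of false negatives is absent, and the conventional analysis applies.

1. Before formal analysis, record the smallest reductions in viremia and swelling that would justify development. Use the protocol's primary endpoint, and account for every randomized animal.

2. Compare unbound drug concentrations with those needed for activity in culture. If exposure fell short, limit the conclusion to the dose tested.

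3. Calculate mean log10 titer in the vehicle arm minus mean log10 titer in the treated arm on the prespecified day, with a 95% confidence interval. Treat values below the detection limit as censored.

4. Analyze swelling relative to baseline using a mixed model with treatment, day and their interaction, and a random effect for mouse.

5. Review weights and clinical observations. Demonstrated toxicity or significantly worse disease counts against the compound regardless of its effect on titer.

6. Recommend retirement if exposure was adequate and the intervals exclude worthwhile benefit. If they span both no effect and worthwhile benefit, report insufficient precision and estimate the sample size needed to resolve it. Recommend continuation if worthwhile benefit is supported and tolerability is acceptable.

A precise negative result will stand for this regimen against chikungunya in this model, with no additional comparison of mouse genotypes required.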